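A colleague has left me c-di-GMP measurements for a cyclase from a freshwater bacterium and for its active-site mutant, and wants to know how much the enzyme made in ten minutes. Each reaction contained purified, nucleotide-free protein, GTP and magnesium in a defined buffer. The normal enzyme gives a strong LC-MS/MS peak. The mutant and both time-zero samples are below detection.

Is the mutant a fair blank? In living deletion strains, a dead cyclase can suppress c-di-GMP supplied by overlooked sources, such as pseudogenes that retain a catalytic domain. That finding varies between labs, and anyone using cells should check it with an empty vector. These tubes, however, contain purified protein, with no other cyclase and no starting pool to suppress.

I will use the mutant as the negative control as usual, read the active sample's concentration from the standard curve, and multiply by reaction volume, allowing for dilution. The mutant gets reported as below the detection limit.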